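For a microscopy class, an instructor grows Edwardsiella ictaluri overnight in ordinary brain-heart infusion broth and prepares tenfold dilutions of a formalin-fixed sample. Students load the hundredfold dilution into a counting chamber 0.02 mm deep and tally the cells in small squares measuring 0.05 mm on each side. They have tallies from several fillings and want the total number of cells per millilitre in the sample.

Each tally is a sample of a known volume. The liquid above one square occupies 0.05 × 0.05 × 0.02 mm³, or 5 × 10⁻⁸ mL. If the sample holds C cells per millilitre and is diluted by a factor D, the expected tally is m = (C/D) × 5 × 10⁻⁸.

A colony count would need another factor, the chance that an isolated cell grows. For E. ictaluri on plain BHI agar, that chance can be poor, probably because of peroxide, and growth appears in patches. This is why its counting plates receive bovine liver catalase at 100 U/mL. These students are looking directly at fixed cells, so nothing has to grow and the standard chamber calculation holds.

Rearranging gives C = m × D × 2 × 10⁷. Average the tallies, including empty squares and counting boundary cells on only two sides. A mean of five would give 10¹⁰ cells/mL at this dilution. Use the variation between fillings to express counting precision.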